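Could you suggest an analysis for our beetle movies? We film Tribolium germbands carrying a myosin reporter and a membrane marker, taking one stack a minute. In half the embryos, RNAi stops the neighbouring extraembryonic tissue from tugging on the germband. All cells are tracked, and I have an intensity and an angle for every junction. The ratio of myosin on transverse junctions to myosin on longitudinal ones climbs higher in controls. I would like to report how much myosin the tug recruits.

That ratio can climb with no added myosin, because a tug can swing already bright junctions into your transverse class. You need a measure of strength that ignores direction.

Synchronise the movies to extension onset, and plot cell and junction orientations for both groups. For every cell and frame, fit junction intensity as I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis. Calculate A = √(a² + b²) before any averaging. This order matters most, since pooling a and b lets poorly aligned cells cancel.

Compare A and dA/dt between groups, using embryos as replicates and matching reporter dosage and imaging. Shuffle intensities within cells to see how much amplitude noise alone produces.

Then compare alignment, using the absolute value of δ = ½·atan2(−b, −a). If controls have smaller deviations but similar amplitudes, your ratio reflects rotation. A higher, faster-rising A would support recruitment.

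Findings on force-driven recruitment differ between laboratories, so let your beetle curves decide, and give confidence intervals to show what effect could remain.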